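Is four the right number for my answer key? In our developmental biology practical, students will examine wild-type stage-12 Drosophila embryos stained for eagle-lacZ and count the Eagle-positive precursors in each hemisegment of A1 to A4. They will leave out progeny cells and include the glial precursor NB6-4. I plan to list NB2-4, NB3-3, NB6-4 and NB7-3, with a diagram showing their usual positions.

Match the key to the segments being counted, and for A1 to A4 that means four. The classical list falls short only when you bring in the thorax, where stage-12 hemisegments have a fifth Eagle-positive neuroblast. That cell takes NB3-3's usual place, and Msh staining is then used to tell it from the Msh-negative NB3-3 just lateral to it.

Your students will stay within the wild-type abdomen, which lacks that cell. Abdominal NB6-4 counts among the four even though it makes glia. Use your list and diagram unchanged.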